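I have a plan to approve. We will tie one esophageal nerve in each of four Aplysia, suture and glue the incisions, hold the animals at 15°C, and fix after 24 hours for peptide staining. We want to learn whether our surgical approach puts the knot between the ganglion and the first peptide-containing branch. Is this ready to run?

Leaking wounds are the obvious worry, but sutures plus glue take care of that.

The single early endpoint gives me more pause, since a slow change looks like no change if I stop too soon. Sluggish bacteria-bursting enzymes get called inactive that way, when the recording ends before they clear the suspension. If we were locating cell bodies, I would need three days, because the disconnected segment fades slowly and peptide may never pile up at the tie.

But the lag only misleads when the answer depends on that fading. Ours depends on where the silk sits. Staining will probably be unchanged at one day, which leaves the branches visible, and waiting won't move the knot. I'll fix at 24 hours as planned, follow each nerve outward from the ganglion, and record whether the tie comes before the first stained branch.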